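It would be easy to read normal first and last health checks as proof that a calcium indicator left a mouse's brain alone. My reading today says otherwise. Slow indicators, strongly expressed in the dentate gyrus, make neurons more excitable, possibly by buffering calcium, and seizures can come and go between checks. The general point I take is that a sensor can change its host's behaviour in ways that routine inspection misses. That brings me to my own job.

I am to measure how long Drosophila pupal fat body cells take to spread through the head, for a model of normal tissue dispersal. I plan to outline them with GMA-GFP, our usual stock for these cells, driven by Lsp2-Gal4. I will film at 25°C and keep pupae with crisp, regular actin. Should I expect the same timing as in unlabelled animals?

I only want outlines, but my outline marker sits on the filaments that move the cell. Occupying a working component can change its function whatever my reason for labelling it. GMA-GFP matches the indicator, and selecting tidy actin matches those reassuring health checks. This reporter perturbs migration speed here, apparently downwards, for reasons unknown. I therefore suspect that dispersal would look too slow, and the model would inherit the error.

Screening images might catch Utrophin-GFP, whose slowing comes with thick bundles and internal rings. It would pass GMA-GFP, and our habit of using that stock proves nothing. I will switch to LifeAct-GFP, which produces no significant speed change with Lsp2-Gal4. Because that does not guarantee unchanged dispersal, I will also follow nuclear mCherry with and without it, in about twenty pupae each, and compare both speeds and spreading times at matched frame intervals.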